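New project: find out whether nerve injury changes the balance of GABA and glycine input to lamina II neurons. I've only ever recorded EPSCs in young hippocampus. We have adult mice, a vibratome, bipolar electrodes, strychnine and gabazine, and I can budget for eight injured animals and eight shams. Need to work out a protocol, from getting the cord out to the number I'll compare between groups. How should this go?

I'd compare the glycinergic fraction of evoked inhibitory conductance two weeks after spared nerve injury, recording blind.

1. Under deep anaesthesia, perfuse with ice-cold, carbogenated sucrose ACSF. Remove the cord by laminectomy, marking the injured side.
2. Cut 300 µm parasagittal L3 to L5 slices. Recover for 30 minutes at 34°C. Practise on spare adults first.
3. Patch translucent lamina II in the injured territory with caesium methanesulfonate and QX-314 at 0 mV, in 10 µM NBQX and 50 µM APV.
4. Stimulate nearby every 20 seconds. Record baseline, add 0.5 µM strychnine for ten minutes, then 10 µM gabazine to confirm complete block.
5. Before and in strychnine, evoke IPSCs from −105 to +15 mV. The components may reverse at different voltages, skewing current ratios. This isn't established everywhere, so check each cell.
6. Divide strychnine-sensitive by total slope conductance at −60 mV, using one cell per slice because strychnine washes out poorly. If reversals coincide, the charge fraction at 0 mV will do.
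7. Average three or four cells per mouse and compare eight against eight.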